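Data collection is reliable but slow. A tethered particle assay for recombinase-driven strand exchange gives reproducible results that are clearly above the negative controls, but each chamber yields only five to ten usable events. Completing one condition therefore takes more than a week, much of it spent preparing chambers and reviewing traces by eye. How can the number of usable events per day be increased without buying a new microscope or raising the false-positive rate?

The biggest gain is probably from watching more tethers at once. Use the full camera sensor and try a lower magnification, since going from 100x to 40x covers about six times the area, and centroid tracking usually remains adequate if each bead spans several pixels. Then titrate the DNA upward, keeping beads a few micrometres apart and stopping when double tethers become more common. If events last minutes and the stage is motorised, cycle between several fields.

Next, make chambers in batches, with four to six lanes per coverslip. Passivated glass can be prepared weekly and stored dry and cold, leaving only the final coating for the day. Stagger the lanes so that one incubates while another records, and reserve one per coverslip for a negative control.

Automate the first pass through the traces. Record a few minutes before starting the reaction, and reject beads with asymmetric motion (an axis ratio above about 1.1 to 1.2), the wrong amplitude or sticking episodes. Subtract drift using stuck beads, then flag events with a threshold and minimum duration. Tune these on traces already scored by eye, test them on a separate set, and freeze the settings. Only flagged events then need review, ideally blind to condition. Compare false positives per tether per hour before and after each change.

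To decide where to begin, count the beads seen, good tethers and events in a few existing recordings. Few beads calls for more area or density, while many rejects calls for better blocking or a lower DNA-to-bead ratio. If good tethers are plentiful but rarely react, titrate the recombinase and partner DNA and add ATP regeneration, rechecking the controls. Also plot when events occur, because if most come early, shorter recordings in more lanes will yield more per day.

If you use RecA with a blunt target of a few hundred base pairs, try leaving 35 to 40 single-stranded nucleotides, complementary to the invader, at both ends of the anchored strand. These tails probably ease invasion and may roughly triple the yield. Gel-purify the hybrid, since bare anchor strands could capture beads without exchange, and rerun the controls. Keep blunt ends if you're studying initiation within intact duplex.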